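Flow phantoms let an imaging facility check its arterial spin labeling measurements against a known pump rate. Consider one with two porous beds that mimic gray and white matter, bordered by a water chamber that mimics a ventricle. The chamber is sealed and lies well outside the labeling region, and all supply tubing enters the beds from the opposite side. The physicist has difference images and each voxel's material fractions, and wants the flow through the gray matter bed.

The natural first choice is a local regression on the two perfused materials, and for this phantom it is correct.

In a living brain, that choice would need amending. Labeled water crosses into cerebrospinal fluid, where a T1 of about 4.3 s preserves it, and arteries carry more label through the fluid spaces. A model without a fluid column credits much of this to adjacent gray matter and overstates its perfusion.

Neither route exists in the phantom. The seal keeps labeled water out, no tubing crosses the chamber, and its contents are not labeled directly. Its water therefore cancels on subtraction. A third coefficient would estimate a known zero at the cost of extra noise.

Proceed by solving ΔM = pG·mG + pW·mW by least squares in each 5×5 window, where p denotes each bed's volume fraction and m its pure signal. Keep these as fractions of the whole voxel, so that dilution by the chamber is accounted for. Convert mG to flow using the phantom's own relaxation times, and compare it with the flow delivered to that bed.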